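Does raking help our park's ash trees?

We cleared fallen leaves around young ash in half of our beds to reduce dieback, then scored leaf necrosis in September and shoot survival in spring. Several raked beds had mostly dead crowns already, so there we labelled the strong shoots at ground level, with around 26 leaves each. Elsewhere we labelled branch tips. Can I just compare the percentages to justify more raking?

Those 26-leaf shoots at ground level look like vigorous collar sprouts, and they are concentrated in your raked beds. Such shoots can stay greener and survive better than branch tips, even on dying ash, so raking could get undeserved credit.

Put shoots exceeding 20 leaves in their own group. Compare raked and unraked beds using ordinary shoots on trees with similar starting crown damage, and retag if too few remain. The sprout effect is not firmly established, so also graph necrosis and survival against leaf number within beds.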